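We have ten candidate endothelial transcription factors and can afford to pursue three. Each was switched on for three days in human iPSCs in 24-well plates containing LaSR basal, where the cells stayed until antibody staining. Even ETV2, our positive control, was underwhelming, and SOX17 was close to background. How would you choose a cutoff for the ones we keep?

Any cutoff now could discard good factors. Your medium may be limiting ETV2, which can reach about 90% conversion in plain DMEM/F12. Leaving cells unpassaged may be hiding SOX17, which can reach around 40% VE-cadherin positivity through replating alone. Repeat all ten in DMEM/F12, mTeSR and LaSR basal, using paired wells. On day 2, dissociate one of each pair with Accutase and reseed about 18,000 cells/cm² on laminin-511 fragment, adding 5 µM Y-27632 and maintaining doxycycline. Replating will not help every factor or line, so compare each candidate at its best condition.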